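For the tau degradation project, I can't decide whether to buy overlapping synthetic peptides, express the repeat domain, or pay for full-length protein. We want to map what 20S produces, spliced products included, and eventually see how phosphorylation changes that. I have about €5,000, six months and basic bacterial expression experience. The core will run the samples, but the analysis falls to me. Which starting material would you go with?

I'd express the repeat domain, using K18. It expresses well in E. coli, purifies by boiling and cation exchange, and is degraded by 20S. At about 130 residues, it also keeps the spliced search more manageable than full-length tau. Short peptides tend to inflate the spliced share of unique products, because products retaining an artificial end are more often spliced.

The catch is that many disease-associated phosphosites, including the AT8 and PHF-1 sites, lie outside K18. Cover those later with two or three matched phosphorylated and unmodified 25 to 30-mers centred on the sites, which avoid the mixtures kinases produce. Buy one pair early to learn the analysis, and reserve about half the budget for 20S, core time and synthetic standards to confirm spliced hits.

If you lack clean protein after six weeks, switch to long overlapping peptides. With any synthetic substrate, analyse products retaining an end separately, and exclude splice junctions already present in undigested material as synthesis errors. Full-length tau is worth buying only if your question depends on how the flanking regions affect degradation.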